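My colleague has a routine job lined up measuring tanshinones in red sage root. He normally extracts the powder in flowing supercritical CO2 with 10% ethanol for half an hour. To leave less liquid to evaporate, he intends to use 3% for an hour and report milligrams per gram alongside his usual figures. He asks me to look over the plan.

The plan assumes that less ethanol only slows extraction. For marigold faradiol esters it lowers the yield plateau, and doubling the time leaves a shortfall. Results differ between labs, with some weak extractions nearly catching up, so he should check this root.

He should collect ten-minute fractions for an hour at both settings, assay them against standards and plot cumulative yields. A rising 3% curve calls for weighing its late yield against time and solvent. If it flattens low, he should expect little more and restore 10% ethanol.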